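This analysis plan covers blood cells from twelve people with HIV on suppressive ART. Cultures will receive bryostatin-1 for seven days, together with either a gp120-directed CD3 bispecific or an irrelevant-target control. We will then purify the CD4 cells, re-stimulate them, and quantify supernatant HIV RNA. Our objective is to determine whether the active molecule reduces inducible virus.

Include vehicle and bryostatin-only cultures for every donor. PKC agonist pretreatment can itself lower re-stimulated RNA, potentially hiding killing even against a matched control. Before examining active cultures, flag donors whose agonist-only/vehicle ratio falls below one by more than a preset margin reflecting replicate variation. Report 100 × (1 − active/control), from replicate medians, for everyone together and by flag, excluding nobody. Null results in flagged donors will count as inconclusive. Allow for perhaps half being flagged, although evidence is thin and our own ratios must establish the frequency.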